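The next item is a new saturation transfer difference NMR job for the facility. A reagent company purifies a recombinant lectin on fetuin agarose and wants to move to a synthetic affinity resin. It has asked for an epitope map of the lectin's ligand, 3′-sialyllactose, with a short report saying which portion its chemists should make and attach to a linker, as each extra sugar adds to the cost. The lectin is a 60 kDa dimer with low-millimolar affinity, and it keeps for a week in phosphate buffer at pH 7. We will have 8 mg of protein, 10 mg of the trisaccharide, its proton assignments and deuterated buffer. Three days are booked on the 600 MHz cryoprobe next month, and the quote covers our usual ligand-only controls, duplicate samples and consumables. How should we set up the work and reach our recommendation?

Low-millimolar binding usually means fast exchange, which suits STD, and a 60 kDa dimer should saturate well enough. A sample with 20 µM dimer and 2 mM ligand takes about 0.7 mg of each, so we have ample material, and a week's stability covers the booking. Our ligand-only controls will reveal direct irradiation. Differences in proton relaxation could distort the ranking, but ordinary build-up curves largely deal with that.

The harder question is what the map lets us recommend. STD shows which protons lie near the protein within the intact ligand, whereas the company needs to know what will still bind once sugars are removed. We might see a strong N-acetyl signal and weak galactose signals, then recommend sialic acid alone. Yet galactose could supply essential hydrogen bonds through hydroxyls invisible in deuterated buffer, or hold the linkage in the right shape. We cannot tell beforehand whether this lectin behaves that way, but at millimolar affinity even a modest loss could leave a resin that retains nothing. Binding to fetuin suggests the glucose is replaceable, since its glycans have other residues there, but says little about dropping galactose.

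So we should record duplicate build-up curves from about 0.5 to 4 seconds, map the initial slopes, and reserve the last day for competition against the trisaccharide. That means amending the quote now to buy the methyl glycoside of Neu5Acα2-3Gal and the α-methyl glycoside of Neu5Ac, since free sialic acid is mostly the wrong anomer. We will recommend the smallest fragment whose titration indicates affinity comparable to the parent's, with the linker at its capped anomeric position if the map shows that region exposed. If neither competes well, we recommend the whole trisaccharide linked through glucose.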